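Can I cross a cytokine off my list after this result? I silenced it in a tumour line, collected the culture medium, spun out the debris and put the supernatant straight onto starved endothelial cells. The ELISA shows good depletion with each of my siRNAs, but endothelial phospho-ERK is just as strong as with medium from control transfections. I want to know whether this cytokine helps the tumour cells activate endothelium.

Your supernatant went onto the cells undiluted. At that strength, the remaining cytokine and other secreted factors may saturate ERK activation, so even a good knockdown can look ineffective.

Keep the candidate until you have tried control medium neat and at 1:5, 1:20, 1:50 and 1:100, extending the series until the signal weakens. Take a dilution just below the plateau but comfortably above baseline, and commit to it for fresh replicates. Around 1:20 is a starting guess for glioblastoma IL-8 on brain endothelium, although other pairings will differ and already submaximal medium can stay neat.

Bring control and knockdown media to that same dilution in warm serum-free medium, replace all the starvation medium, and lyse at 5 minutes. Expect a partial reduction at best, since many factors feed into ERK. Check that recombinant cytokine, restored to the diluted control level, rescues the signal, and compare with antibody neutralisation and receptor blockade.

Report the neat result too. A difference after dilution demonstrates a contribution at that dose only.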